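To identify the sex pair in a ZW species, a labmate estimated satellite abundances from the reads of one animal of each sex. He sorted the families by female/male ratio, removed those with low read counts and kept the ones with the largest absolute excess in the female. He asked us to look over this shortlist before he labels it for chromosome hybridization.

These filters offer little protection, because a polymorphic autosomal array can produce both the highest ratio and a huge excess. They also discard useful families whose W enrichment is diluted by autosomal copies, or which occupy different arms of Z and W. He should spend no more than half his probes on biased families, starting with abundant ones and restoring rare ones that are strongly female-biased or absent from male reads, as these can be W-exclusive. The rest should include very abundant and moderately abundant satellites, chosen without regard to ratio.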